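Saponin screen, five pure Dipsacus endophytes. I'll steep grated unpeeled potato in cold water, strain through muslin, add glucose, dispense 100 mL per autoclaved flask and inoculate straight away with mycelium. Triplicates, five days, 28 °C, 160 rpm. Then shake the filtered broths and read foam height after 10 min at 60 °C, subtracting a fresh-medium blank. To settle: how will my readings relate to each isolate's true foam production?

The readings will have no dependable relation to each isolate's own foam production, because the medium is never sterilised. Only the flasks are autoclaved, and cold extract of unpeeled potato carries soil bacteria and yeasts straight through muslin. Shaken with glucose at 28 °C, these will overgrow the broths within a day or two. They can add foam through surfactants and proteins, or reduce it by suppressing the fungus and degrading its products. A fresh blank has none of that growth, so subtraction cannot correct it, and triplicates may agree while all being contaminated. Autoclave the dispensed medium at 121 °C for 20 minutes, cool before inoculating, and incubate uninoculated blanks alongside.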